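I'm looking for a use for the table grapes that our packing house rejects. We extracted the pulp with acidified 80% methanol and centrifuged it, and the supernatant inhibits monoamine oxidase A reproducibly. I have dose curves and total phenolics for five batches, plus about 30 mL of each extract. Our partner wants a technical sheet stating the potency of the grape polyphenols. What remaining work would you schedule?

The most useful remaining job is to find out whether protein contributes to the inhibition. Methanol and a spin are often assumed to remove it, yet apple flesh treated this way keeps thaumatin-like protein, and that fraction inhibits your enzyme. Grapes contain related proteins. Whether they carry over and inhibit needs checking, since the evidence is limited to one apple cultivar in vitro.

Begin with reducing 15% SDS-PAGE, loading the equivalent of 20–35 mg of pulp per lane and plain sample buffer in a control lane. Stain with Coomassie. Apple's band sits near 33 kDa, but inspect the whole lane and identify anything prominent by mass spectrometry. Pair your Folin–Ciocalteu phenolic values with Bradford protein values, checking the latter against the gel because polyphenols distort them.

If you find protein, separate it under non-denaturing conditions. Inject 1 mL onto a 120 mL Superdex 75 column at 1 mL/min, using 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl, and record absorbance at 280 nm. As starting guides, expect protein around 72 mL and phenolics around 108 and 156 mL. Phenolics adsorb to the resin, so stopping at 120 mL would lose some. Recover a final pool by injecting 1 mL of 1 M NaOH, and neutralise it straight away because alkali destroys phenolics.

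Next, verify by gel that the phenolic pools lack protein bands, and measure their gallic acid equivalents (GAE) afresh. Assay them alongside the protein fraction and crude extract, each with its own buffer blank.

On the sheet, give phenolic potency in GAE and protein potency in protein units, noting that bound phenolics might contribute to the latter. Crude IC50 × (moles of protein per mole of GAE) ÷ protein IC50 estimates the protein's share, but only if activities add. Quote the values measured after separation rather than adjusting your existing curves.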